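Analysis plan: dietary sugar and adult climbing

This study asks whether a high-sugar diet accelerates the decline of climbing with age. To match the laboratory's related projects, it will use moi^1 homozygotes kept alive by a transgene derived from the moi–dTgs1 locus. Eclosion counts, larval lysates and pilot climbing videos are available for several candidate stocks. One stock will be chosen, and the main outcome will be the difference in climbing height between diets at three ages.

Most people would choose any viable stock expressing moi, perhaps with dTgs1 disabled to avoid overdose. That risks underestimating the diet effect. The two proteins share a transcript, and moi^1 leaves only about half the normal dTgs1. Such flies can survive while impaired, leaving less room to detect further decline.

We will therefore use a stock carrying both genes intact in their natural arrangement, and qualify it before assigning diets.

1. On replicate larval blots, we will divide dTgs1 by its loading control and then by the wild-type ratio, requiring recovery to about 1.
2. We will record wing expansion in all emerging adults before any exclusions.
3. We will compare climbing on standard food with background-matched wild type. This is essential because support for the complete construct does not yet extend to adult climbing.
4. We will check zero, one and two transgene copies in wild type, matching the insertion site.

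Only then will we estimate the diet effect at each age as mean height on high sugar minus mean height on standard food, treating vials as replicates.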